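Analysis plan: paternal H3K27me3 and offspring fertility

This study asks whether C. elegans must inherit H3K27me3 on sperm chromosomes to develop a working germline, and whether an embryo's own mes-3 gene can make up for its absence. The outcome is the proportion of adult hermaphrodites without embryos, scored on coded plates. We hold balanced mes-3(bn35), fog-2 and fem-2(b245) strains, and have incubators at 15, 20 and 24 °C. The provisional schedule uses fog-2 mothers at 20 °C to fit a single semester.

Base the primary analysis on mes-3/+; fem-2(ts) mothers feminized at 24 °C, with offspring reared at 15 °C. Both maternal mutations are reportedly needed for the sterility, so the provisional fog-2 cross risks a false negative.

1. Construct mes-3(bn35)/hT2-GFP; fem-2(b245ts), propagate it at 15 °C, and draw both parents from it.
2. One generation ahead, transfer L4 hermaphrodites to 24 °C. Select their GFP-positive, feminized daughters as mothers, and verify that they yield no self-progeny.
3. Grow males at 15 °C. GFP-negative sons of heterozygous mothers supply unmarked sperm, and their GFP-positive brothers supply marked sperm. One homozygous generation is enough.
4. Carry out the matings and all offspring development at 15 °C. Warmth should not be assumed to strengthen the effect.
5. Classify adult hermaphrodites by GFP and fertility in at least three independent experiments. Calculate sterile animals divided by animals scored, and contrast the sperm types separately for homozygotes and heterozygotes.

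The assay will be accepted if unmarked sperm give high sterility and marked sperm give little. As a guide, expect about nine tenths of homozygotes and well over half of heterozygotes from unmarked sperm to be sterile, since a zygotic copy offers limited protection.

Fertile offspring from any other design will therefore prompt a review of maternal genotype and temperature first. That design will be repeated beside the primary cross before anyone claims zygotic compensation or a dispensable mark. The feminizing mutation and rearing temperature will then be changed one at a time, with the mothers' temperature history fixed.

The background requirement lacks published comparative support in its original description and has no known mechanism, and 15 °C is a working condition whose necessity is unproven. Every conclusion will specify maternal genotype and temperatures, and none will be extended to wild-type animals or other marks.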